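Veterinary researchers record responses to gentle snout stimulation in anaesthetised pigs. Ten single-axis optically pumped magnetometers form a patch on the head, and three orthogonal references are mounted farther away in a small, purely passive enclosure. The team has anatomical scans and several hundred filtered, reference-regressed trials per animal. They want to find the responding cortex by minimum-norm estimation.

**What should they try before localising, and why?**

They should try first-order homogeneous field correction, because regression can leave enough interference to move the source maximum. After excluding faulty channels, they build the n × 3 matrix N of unit sensor orientations and calculate M = I − N pinv(N). They apply M to the data and lead field, then whiten at rank n − 3.

**Suppose the sensor response halves. Should they undo the step?**

That alone is no reason to. Brain fields look partly uniform over a small patch, so some loss is expected, and interference may drop far more. They should calculate SNR = |peak mean − baseline mean| / baseline standard deviation at sensors and sources, using matching trials with and without correction. Higher SNR across animals, with a maximum near the snout's somatosensory area, justifies keeping it.

**When might it fail?**

It can hurt if little interference remains, or if nearly parallel sensors see just one field lobe. Evidence from human recordings is limited and may not transfer to pigs. They can check whether the retained signal fraction ‖Ml‖/‖l‖, for target lead field l, exceeds the retained fraction of baseline noise.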